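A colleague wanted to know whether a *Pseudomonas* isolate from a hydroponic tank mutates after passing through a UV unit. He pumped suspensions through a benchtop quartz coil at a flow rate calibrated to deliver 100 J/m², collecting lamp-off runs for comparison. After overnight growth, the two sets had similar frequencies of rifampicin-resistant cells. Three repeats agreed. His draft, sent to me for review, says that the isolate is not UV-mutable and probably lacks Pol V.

The draft risks mistaking an overdose for an inability to mutate. Cells killed in the coil leave no mutant descendants, and a small surviving population can grow into a normal-looking culture overnight. Repeating the same flow rate repeats that problem. Pseudomonads can be unresponsive at 100 J/m² yet strongly inducible at a twentieth of it, and even those with multiple Pol V operons can be easily killed. The conclusion should currently read "inconclusive; lower doses not tested", with the polymerase claim removed.

I recommend the following work, of which the first step matters most.

1. Calibrate settings for 2, 5, 10, 20 and 100 J/m² by increasing flow or attenuating the lamp. Retain a lamp-off passage as zero.
2. Run portions of each independent mid-exponential culture at every setting, cleaning the coil between samples. Keep the medium, cell density and tube bore unchanged so that shielding stays constant.
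3. Pass strains with and without Pol V through the same settings. A modest response is possible without that enzyme, and a hardy positive control cannot show that a dose suits the isolate.
4. Plate the outflow immediately, and express its viable count as a fraction of the lamp-off count to obtain survival.
5. Grow the remainder overnight away from light. Count resistant and total viable cells, and take their ratio as the mutant frequency.
6. Calculate induction for each setting as median exposed frequency over median lamp-off frequency. Use a rank test with correction for the number of comparisons.
7. Reduce the dose further if the weakest setting produces the largest induction or still kills heavily. If no setting kills, inspect the lamp and look for fouling or other shielding.

These settings are only a starting point. The evidence covers few strains, killing is the likely rather than proven explanation, and no safe survival threshold is known. He should therefore show induction beside survival at every dose. If low exposures with good survival also give nothing, he can write "not detected". If a response appears, assigning it to Pol V will need genetic support, preferably deletion and complementation.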